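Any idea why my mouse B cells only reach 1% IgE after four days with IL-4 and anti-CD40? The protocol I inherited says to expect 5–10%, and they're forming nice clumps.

My first suspect is weak IL-4. Clumping shows that anti-CD40 is working, but IgE needs a strong IL-4 signal. Try a fresh vial at 10, 25 and 50 ng/mL, and stain IgG1 alongside. If that's also low, IL-4 is more likely.

Next is too little division, since IgE appears after several rounds. Seed at 100,000 to 200,000 cells/mL with fresh 50 µM 2-mercaptoethanol, add CellTrace Violet, and read on days 4 and 5.

If division and IgG1 look healthy, suspect the staining. Surface IgE is dim, so block it with unlabeled anti-IgE, then fix, permeabilize and stain with the same clone labeled. Make sure your gate includes the large blasts.

You can test all three on one plate. If nothing helps, try another FBS lot. Serum glucocorticoids support IgE switching with little effect on IgG1, and lots may differ, so also try 100 ng/mL corticosterone for six hours on days 2 and 3.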